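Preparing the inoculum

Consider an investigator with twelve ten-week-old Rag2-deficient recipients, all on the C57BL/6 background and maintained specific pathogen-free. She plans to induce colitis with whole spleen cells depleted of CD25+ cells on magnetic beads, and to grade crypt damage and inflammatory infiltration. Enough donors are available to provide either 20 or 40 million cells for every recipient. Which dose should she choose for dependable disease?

She should choose 20 million. Although the larger dose looks like insurance against failure, its recipients gain weight and their colons remain healthy.

Three components are jointly necessary for this protection. Two are present at either dose: B cells, and Foxp3+ regulatory cells that evade the beads because they lack CD25. The third is a large absolute number of conventional CD4 cells. About 6 million suffice, but 2–3 million do not. A cytometry report showing only percentages therefore cannot distinguish a disease-inducing inoculum from a protective one. Conversion of conventional cells into regulatory cells is one proposed, though unproven, mechanism.

Purified CD4+CD25− cells behave differently, remaining colitogenic at 6 million because they arrive without B cells. Work that calls for a high T cell dose should use that preparation, or 20 million splenocytes counted after combined CD25 and B220 depletion.

For routine induction, administer 20 million CD25-depleted splenocytes intravenously, equivalent to about 3 million CD4+CD25− cells. Most recipients would succumb within four to five weeks, so observe them closely, apply humane endpoints, and collect colons for blinded grading no later than day 28.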